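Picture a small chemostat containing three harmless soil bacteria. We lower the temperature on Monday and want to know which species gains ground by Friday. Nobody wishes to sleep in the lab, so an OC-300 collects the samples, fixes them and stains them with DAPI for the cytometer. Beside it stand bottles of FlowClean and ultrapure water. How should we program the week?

Each plot comes from cells incubated in plumbing that just held another sample, and then cleaner. So dilute your FlowClean to 1% in ultrapure water, wash the whole path after every measurement, and rinse twice with ultrapure water. Why so weak? Neat or 10% cleaner can warp the fingerprint, imitating a temperature effect, and neat hardly beats water at removing cells. You should still expect 1–4% carryover, nowhere near 0.1%. The evidence is slim, so run blanks after your own species and compare their patterns with hand-stained cells.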